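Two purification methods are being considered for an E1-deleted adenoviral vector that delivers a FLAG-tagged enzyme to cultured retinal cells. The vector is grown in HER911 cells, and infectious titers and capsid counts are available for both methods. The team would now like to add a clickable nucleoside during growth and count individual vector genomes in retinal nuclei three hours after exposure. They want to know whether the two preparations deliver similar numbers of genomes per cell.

A fluorescent genome spot records something that happened in the producer cell, where the analog had to be phosphorylated and copied into viral DNA. That DNA then had to be packaged and to react with a probe. Each requirement determines part of the method.

1. Incorporation determines the nucleoside, and it matters most. The usual choice, 5-ethynyl-2′-deoxycytidine (EdC), does not usefully label adenoviral DNA in HER911 or HEK293 cells, although replication continues. Both preparations would probably appear to deliver nothing, whatever the click conditions. Selective cellular kinases are suspected, but the cause is unsettled. Use 5-vinyl-2′-deoxyuridine (VdU).

2. Reaction speed determines the probe. Vinyl groups in DNA react poorly with conventional tetrazine dyes, so use acridine orange–6-methyl-tetrazine (AO-6MT), which intercalates close to its target. Stain fixed samples with a fresh 50 µM solution in PBS at 37°C for 4 hours, after immunostaining in red or far red.

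3. Dependence on the cell line makes a pilot necessary. Pulse infected HER911 coverslips with VdU at up to 50 µM during hours 16 to 20. Fix in 3% paraformaldehyde for 15 minutes, quench in 25 mM ammonium chloride for 10, and permeabilize in 0.5% Triton X-100 for 5. AO-6MT signal should overlap viral DNA-binding protein and exceed that of infected cells without VdU.

4. Packaging determines the timing. Capsids preferentially receive late-replicated DNA, so label from hour 4 until harvest, and check infectious yield against an unlabeled culture.

5. Incomplete labeling requires calibration. Fix and quench each preparation on polylysine glass, then stain for hexon and with AO-6MT, without heat opening. Using a cutoff from identically stained unlabeled particles, calculate f = double-positive spots / all hexon spots.

Finally, fix and stain the retinal cells at three hours, including cells given unlabeled vector to establish nuclear background. Report f beside each count, since unequal labeling could otherwise pass for unequal delivery.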